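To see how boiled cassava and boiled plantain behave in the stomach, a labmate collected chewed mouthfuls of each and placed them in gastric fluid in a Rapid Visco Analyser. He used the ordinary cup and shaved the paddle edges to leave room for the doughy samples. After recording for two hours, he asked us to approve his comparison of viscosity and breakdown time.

He should rerun the samples. A cohesive mouthful can ride around a smooth cup unmixed, and shaving the paddle probably makes that worse. He needs an intact standard paddle and three upright wall baffles, 1 × 1 × 50 mm, spaced equally. The resulting gap of about 1 mm lets lumps break against something fixed. He should compare final baselines and retain the brief spikes, probably caught fragments, whose ending suggests relative breakdown speed. Experience with this arrangement comes from cereals, so he should pilot it and inspect the paddle for lumps.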